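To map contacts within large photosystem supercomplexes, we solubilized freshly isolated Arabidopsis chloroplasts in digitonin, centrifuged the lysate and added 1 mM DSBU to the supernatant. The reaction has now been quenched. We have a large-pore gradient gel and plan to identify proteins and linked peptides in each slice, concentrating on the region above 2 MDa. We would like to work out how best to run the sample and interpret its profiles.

Keep the sample in digitonin and run an ordinary large-pore blue native gel. This choice follows from how the signal arises.

The intensity of a complex depends on how much was present, what share dissolved and what share survived separation. When DSBU acts on intact chloroplasts, the share that dissolves in digitonin falls steeply, and SDS is needed to recover large assemblies. Here DSBU was added to the cleared supernatant. Extraction was already complete, so the reagent could not have reduced it.

That leaves survival as the quantity to protect. Digitonin preserves many noncovalent contacts, including those that DSBU failed to bridge. SDS would break these while recovering nothing extra.

Accordingly, add Coomassie as usual, use the standard blue cathode buffer and run native markers alongside. Slice the lane, digest the proteins and plot each protein's iBAQ intensity against position. Subunits of one complex travel together, so cluster the profiles, check them against known complexes and use interprotein links to support new contacts. Because link detection is incomplete, a missing link excludes nothing.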